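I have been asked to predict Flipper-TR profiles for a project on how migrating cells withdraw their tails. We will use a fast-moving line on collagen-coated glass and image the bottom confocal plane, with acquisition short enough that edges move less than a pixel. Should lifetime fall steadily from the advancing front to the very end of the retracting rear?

Motion blur is the obvious worry, but the short acquisition settles that. What bothers me is reading a surface right up to its limit, where an image can absorb signal from something adjacent. Cells lying atop an epithelial sheet get counted as part of it in flattened images for this reason.

My extra layer is probably unattached membrane rising through the slice. I expect an upturn at the tail, which we might wrongly interpret as tension from retraction.

On glass, Flipper-TR lifetime is about 0.25 ns shorter in adhered membrane than in free membrane, and a 1–2 µm actin-independent rim appears even at retracting edges. I predict a rim followed by a low plateau at the rear, and a rim followed by a roughly linear, 10 µm decline at the front. I'll subtract profiles from shape-matched, actin-arrested cells, or, if I can't match shapes, omit the outer 2 µm from slope fits.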